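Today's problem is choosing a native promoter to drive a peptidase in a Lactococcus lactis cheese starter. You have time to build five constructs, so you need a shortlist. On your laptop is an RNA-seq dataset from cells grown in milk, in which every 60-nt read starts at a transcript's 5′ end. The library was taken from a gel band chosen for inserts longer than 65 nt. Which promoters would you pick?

You may be tempted to align, count and take the top five. But that band guarantees no minimum insert size. Perhaps half your reads run into the 3′ adapter, and end-to-end alignment throws most of them away. So search for the adapter, cut it off, write down the remaining length and realign. If a read still fails, shave its 3′ end one base at a time until it matches exactly, going no lower than about 14 to 16 bases, since chance hits soon take over.

Now comes the part that decides your shortlist. Do not add everything together. Give each promoter three counts: full-length reads, short inserts with adapter behind them, and other recovered prefixes. Two promoters with equal totals can differ completely, one giving long inserts and the other mostly stubs. You need a whole peptidase message, so favor strong, uniquely mapped, full-length signal.

Are the stubs abortive transcripts? Possibly, but the evidence is weak, and random priming can also make a short insert from a long RNA. Check your finalists with a reporter.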